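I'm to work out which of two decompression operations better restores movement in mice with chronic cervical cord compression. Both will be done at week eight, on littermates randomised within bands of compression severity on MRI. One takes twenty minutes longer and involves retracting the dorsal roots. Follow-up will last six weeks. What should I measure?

Unequal starting injury is the obvious worry, but the randomisation covers that.

What bothers me is that the arms may differ in something else that feeds a movement score, and any such difference gets read as impairment. Ecologists have this trouble with land cover scores, which fall when source maps disagree, making species in poorly mapped places seem to shun most habitats.

Dorsal roots are sensory, so retraction might leave one arm sorer. Those mice could have better motor capacity yet take shorter, wider steps, probably from guarding, and a walkway would pick the wrong operation.

So I'll pair gait with 0.4 g von Frey and tail flick tests, at baseline and fortnightly, shams too. I'll rank the operations by endpoint swim speed at 25–30°C, with the paws unloaded, and by rotarod, withholding its five training days until then in case they act as rehabilitation.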